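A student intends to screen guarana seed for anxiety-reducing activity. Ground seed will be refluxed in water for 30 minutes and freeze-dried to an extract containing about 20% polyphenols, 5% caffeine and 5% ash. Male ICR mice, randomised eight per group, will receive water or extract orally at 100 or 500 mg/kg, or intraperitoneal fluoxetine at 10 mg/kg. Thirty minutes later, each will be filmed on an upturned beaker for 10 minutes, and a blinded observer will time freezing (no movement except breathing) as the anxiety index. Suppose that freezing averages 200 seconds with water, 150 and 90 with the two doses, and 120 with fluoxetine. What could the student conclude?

Let's start with what freezing assumes. Stillness can stand in for anxiety only when a treatment leaves the general drive to move roughly unchanged. Does guarana meet that condition?

At 5% caffeine, our two doses deliver 5 and 25 mg/kg. In mice, the first is around where locomotor stimulation becomes evident, and the second is strongly stimulating. Oral caffeine is absorbed quickly, so we are filming near its peak effect.

Is that enough to explain the numbers? Controls already move for 400 of the 600 seconds. We need only raise that to 450 and 510 seconds, increases of about 13% and 28%, and any head turn or shuffle counts. Caffeine could readily do all of that, including the dose response, even while increasing anxiety at the higher dose. Fluoxetine does not rescue the interpretation, since its acute effects on anxiety are inconsistent and it cannot tell us why guarana-treated mice move.

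We can conclude that the extract reduces immobility, by 25% and 55%, most likely through caffeine stimulation. We cannot conclude that it reduces anxiety. For that, we need caffeine-matched and decaffeinated groups, open-field locomotion at the same time point, and a less activity-dependent measure, such as the proportion of open-arm entries in a plus maze, with diazepam as the reference.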